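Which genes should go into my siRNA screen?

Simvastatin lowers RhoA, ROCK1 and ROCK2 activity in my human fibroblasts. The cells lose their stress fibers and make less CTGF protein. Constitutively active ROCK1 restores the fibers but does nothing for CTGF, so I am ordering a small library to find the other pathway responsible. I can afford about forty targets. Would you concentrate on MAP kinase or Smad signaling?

Best answer: Hold the order, because both libraries could miss the cause. ROCK2 was still suppressed in your rescue, and it may be the isoform maintaining CTGF. Knock down ROCK1 and ROCK2 individually, verify that each spares the other, and score both readouts. Combine the knockdowns if neither lowers CTGF. Also test whether restoring their shared activator RhoA blunts the statin response, remembering that it has other effectors. If CTGF follows ROCK2, try rescuing with active ROCK2. Screen elsewhere if verified loss of both leaves CTGF intact, or restoring both fails.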